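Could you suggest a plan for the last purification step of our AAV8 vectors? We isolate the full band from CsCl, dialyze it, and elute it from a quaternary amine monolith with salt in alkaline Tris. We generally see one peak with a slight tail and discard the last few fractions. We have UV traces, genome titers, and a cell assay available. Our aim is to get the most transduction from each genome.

Put 10 mM MgCl₂ in both running buffers before adjusting your cuts. CsCl retains full particles whose VP1 N-terminus is exposed, and without magnesium most of them elute underneath your product, beyond the reach of tail trimming. With it, they form their own later peak. Whether 2 mM does this for AAV8 is unknown.

Use 20 mM Tris-HCl (pH 9.0), 1% sucrose, and 0.001% poloxamer 188 as the base. Dilute your sample in that base alone, then use magnesium-supplemented base for equilibration, washing, and a linear rise to about 250 mM NaCl. Strip afterward. Keep the main full peak, reject the one following it regardless of its UV ratio, and neutralize straight away.

Confirm that both peaks hold their positions on reinjection. Test unheated particles with an antibody to the VP1-unique region, since exposure distinguishes them much better than their slight extra deamidation.

Plan on a gain no larger than roughly 20%. Support for their weaker activity is limited, so compare the fractions in your cells at several matched genome doses.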